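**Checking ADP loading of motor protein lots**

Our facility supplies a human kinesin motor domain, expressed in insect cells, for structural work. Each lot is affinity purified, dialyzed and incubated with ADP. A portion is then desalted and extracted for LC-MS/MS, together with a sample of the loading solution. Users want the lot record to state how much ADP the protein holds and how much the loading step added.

1. **Reserve protein before loading, and extract a portion directly.** This matters most, because cellular ATP and ADP can accompany a protein even through urea and dialysis. A gentle purification gives still less reason to assume empty sites.
2. **Incubate reserved protein without ADP beside the loaded sample.** Include loading solution and plain buffer as their blanks. Loading solution alone measures carryover but says nothing about what the protein brought with it.
3. **Desalt all four identically and measure protein recovery.** Unequal losses would otherwise distort the comparison. Extract with 80% methanol containing labeled internal standards.
4. **Resolve ATP from ADP chromatographically.** ATP can fragment in the source and be read as ADP.
5. **Record three molar ratios.** Final content is (loaded protein − loading solution)/monomer. Initial content is (unloaded protein − buffer)/monomer. Their difference is the net amount added. Repeat this for each lot, since initial content may vary.
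6. **If initial content is high, load with ADP labeled differently from the standards.** Exchange of old ADP for new produces no net gain and would otherwise go unseen.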